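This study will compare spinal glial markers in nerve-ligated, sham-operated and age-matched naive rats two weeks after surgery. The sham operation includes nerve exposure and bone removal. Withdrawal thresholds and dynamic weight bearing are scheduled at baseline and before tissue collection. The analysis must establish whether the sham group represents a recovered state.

Recovery will be judged from response intensity above threshold, since both scheduled measures can normalize while hyperalgesia persists. Published findings are mixed, so we will check this in our cohort.

At both sessions, each hind paw will receive ascending filaments (about 0.008 to 100 g), five times each, at least five seconds apart. No response, contraction, withdrawal, moving away, and licking or biting will score 0 through 4, respectively. Threshold will be interpolated at a mean score of 1.2.

We will integrate max(mean score − 1.2, 0) from each paw's preoperative threshold to the strongest filament, on a fixed force scale. The outcome is endpoint minus preoperative area, reported both signed and floored at zero. Operated-side scores will be compared across groups with Kruskal-Wallis and Dunn's tests. Ligated paws should score high, and opposite paws should show no excess.

Shams will count as recovered only if the sham-naive confidence interval excludes a meaningful excess, based on naive test-retest variability. Otherwise, they will be called surgical controls. Naive tissue will be collected regardless.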